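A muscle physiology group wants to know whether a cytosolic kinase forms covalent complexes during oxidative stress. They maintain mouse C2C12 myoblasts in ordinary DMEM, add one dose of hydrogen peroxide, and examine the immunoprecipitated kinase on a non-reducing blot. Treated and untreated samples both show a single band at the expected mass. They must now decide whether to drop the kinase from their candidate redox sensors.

The usual approach is to treat cells in their routine medium and read a missing band as resistance to oxidation. Its flaw is that the blot records only disulfides that survive cellular reduction.

In a simple model, let f be the linked fraction of the kinase, a the rate constant for oxidation at a given peroxide level, and b that for reduction. Then df/dt = a(1 − f) − bf, so f approaches a/(a + b) while peroxide lasts. If b greatly exceeds a, even a responsive protein looks unoxidized.

Reduction by the thioredoxin and glutathione systems depends on NADPH, which glucose helps regenerate. Ordinary DMEM, at 25 mM glucose, may therefore keep b high. Since b belongs to the cell's metabolic state, a brief exposure in buffer need not lower it. The growth medium is what should change.

1. Adapt myoblasts to DMEM with 5.6 mM glucose, 10% fetal bovine serum and 2 mM glutamine. Test overnight and several days, and retain parallel 25 mM cultures.
2. Titrate peroxide in each culture's own medium, sampling early.
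3. Include untreated cells in both media, plus diamide controls starting near 200 µM for 15 minutes.
4. Preserve f with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, then lyse with 100 mM iodoacetamide.
5. Immunoprecipitate, because f may be small. Run reduced and unreduced portions, seeking discrete heavy bands that reduction collapses.
6. If only diamide works, verify peroxide exposure with phosphorylated CHK2. Then sustain oxidation with glucose oxidase, or inhibit thioredoxin reductase with auranofin. Signals may be weaker or differently patterned than with diamide.
7. Report the glucose concentration with the outcome.

This mechanism is a hypothesis, and the glucose effect has only limited support, from tagged p53 overexpressed in HEK293T cells. FOXO factors and 2-Cys peroxiredoxins form disulfides readily in high glucose. Only the paired cultures can show how this kinase behaves.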